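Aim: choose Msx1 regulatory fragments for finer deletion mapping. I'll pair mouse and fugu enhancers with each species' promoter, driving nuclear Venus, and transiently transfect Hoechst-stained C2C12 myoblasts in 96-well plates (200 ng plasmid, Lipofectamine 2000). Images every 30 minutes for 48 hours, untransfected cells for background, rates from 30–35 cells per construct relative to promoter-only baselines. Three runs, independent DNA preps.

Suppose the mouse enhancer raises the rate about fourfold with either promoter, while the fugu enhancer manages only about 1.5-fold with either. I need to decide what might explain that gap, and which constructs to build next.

Your promoter swap is informative because a need for matched partners should have let the fugu enhancer recover beside its own promoter. Instead, the gap follows the enhancer.

I would first ask whether plasmid load could create that pattern. Roughly, 200 ng is 30 billion plasmids, or a few million per cell, of which perhaps tens to thousands reach a nucleus. That could dilute scarce transcription factors, and the templates lack normal chromatin, so your fold changes need not match the native locus. However, all constructs share these conditions, and the fourfold response shows that neither promoter nor reporter has hit a ceiling at 1.5-fold. Delivery alone would need a roughly 2.7-fold bias that followed one enhancer across both promoters and independent preps, which is unlikely for broadly similar plasmid sizes.

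Nearly a hundred rounds of Hoechst excitation could also stress the cells. The baselines receive the same exposure, though, so damage would have to affect one enhancer selectively. If the cells keep dividing normally, that is a poor explanation for the gap.

The likeliest reading is that the enhancer sequences differ in their activity in C2C12 cells, with no evident promoter preference. The mouse fragment may have activator sites that the fugu fragment lacks, or the fugu sites may be poorly recognised by mouse myoblast factors, or be subject to repression. This does not show that the fugu enhancer is weak in fish.

Go ahead with mapping the mouse enhancer on a single promoter, sensibly the mouse one. Align the two enhancers, then build a few overlapping deletions that separate conserved blocks from mouse-specific sequence, keeping both intact enhancers and the promoter-only construct as references. Follow with reciprocal swaps and site mutations in the blocks that matter. A segment whose removal lowers mouse activity and whose insertion lifts fugu towards fourfold would explain the gap.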